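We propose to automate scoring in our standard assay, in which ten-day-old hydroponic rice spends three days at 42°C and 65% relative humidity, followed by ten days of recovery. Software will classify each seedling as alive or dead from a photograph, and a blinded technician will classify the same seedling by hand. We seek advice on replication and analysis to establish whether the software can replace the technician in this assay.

Days in hot, unsaturated air can pull water from shoots faster than submerged roots supply it, so some of these deaths will probably reflect dehydration. That misleads when survival is used to infer why one plant tolerates heat better than another, and it is the reason for comparing genotypes at two humidities.

Here, however, two scorers judge the very same plants, produced under the conditions in which the software will be used. Whatever kills a seedling, the question is only whether their verdicts match. Keep your usual humidity. Use three independent runs containing plenty of both living and dead plants, none used to train the software. Tabulate the paired calls, and report agreement separately for living and dead seedlings, with confidence intervals.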